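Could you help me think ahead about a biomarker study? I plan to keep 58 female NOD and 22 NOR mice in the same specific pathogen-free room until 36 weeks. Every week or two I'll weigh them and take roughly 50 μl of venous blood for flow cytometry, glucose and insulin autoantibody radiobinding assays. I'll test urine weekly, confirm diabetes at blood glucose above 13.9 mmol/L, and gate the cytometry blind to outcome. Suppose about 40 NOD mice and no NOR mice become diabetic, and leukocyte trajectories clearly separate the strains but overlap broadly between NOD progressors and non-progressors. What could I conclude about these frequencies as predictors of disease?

My first thought is whether the sampling could have altered the outcome, since diabetes in NOD mice is sensitive to stress and environment. A 50 μl bleed is roughly 3 to 4% of an adult mouse's blood volume, which is readily replaced over a week or two. To spoil the comparison, bleeding would have to change the fate of a substantial share of the animals. Yet 40 of 58 is 69%, an ordinary incidence for SPF females by this age, and progressors and non-progressors share the same schedule until diagnosis. I can't exclude a small shift, but I see no reason to think it erased a strong predictor.

Next I wonder how clean the outcome groups are. Many of the 18 non-progressors will have insulitis, and a few might become diabetic after 36 weeks. New cases are tailing off by then, though, and a few late converters would dilute a large difference without turning it into broad overlap. Shared insulitis could help explain why the groups look alike, but distinguishing them despite it is exactly what a useful marker must do.

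Could the strain separation rescue the markers? NOR mice share the NOD MHC but differ at many other loci, so their leukocyte frequencies can differ for reasons unrelated to progression. A pooled model would look predictive simply by recognizing strain. The informative comparison is within NOD, using age-matched samples taken before hyperglycemia.

I would conclude that these blood frequencies distinguish the strains but, as measured, are poor predictors of which NOD females become diabetic by 36 weeks. With 40 versus 18 mice, that argues against strong individual prediction while leaving room for modest associations, and it doesn't address antigen-specific cells or events in the islets. I'd report within-NOD discrimination and use a time-to-onset model to see whether the frequencies add anything to insulin autoantibodies and glucose.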